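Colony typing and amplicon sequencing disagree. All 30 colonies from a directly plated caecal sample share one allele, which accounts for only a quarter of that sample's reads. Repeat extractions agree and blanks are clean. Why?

My best bet is that the sample holds several strains and your picking favours one. Chance won't explain it, since drawing 30 identical colonies from a type present at 25% is vanishingly unlikely. With Campylobacter on mCCDA, picks often miss abundant types growing on the same plate, and picking more won't remove the bias. The reason is uncertain, but some types may spread rather than form separate colonies. Even direct plating also selects through antibiotics, temperature and atmosphere, and strains differ in surviving transport, while DNA from dead cells still amplifies.

The next possibility is that the reads misrepresent the population. Primer mismatches or a longer product can make a dominant allele amplify poorly, or the primers may also amplify related species that your plates exclude. Repeat extractions would reproduce either bias, with clean blanks. Less likely, the other alleles are sequencing errors or extra gene copies within one strain.

Look at the other reads first, since that costs nothing. A cloud of rare variants a base or two from the colony allele suggests errors, so denoise and remove chimeras, for example with DADA2. If there are a few abundant, distinct alleles, BLAST them to check species and locus. Check the primer sites in your isolate too.

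Then put one purified isolate and a sweep of the whole primary plate, including confluent growth, through the same amplicon workflow. Several alleles from the isolate indicate extra copies or artefacts. A sweep resembling the caecal sample, which I'd expect for Campylobacter, means the others grew, leaving picking or PCR bias. To separate those, sequence an equal DNA mixture of isolates with different alleles, and if it comes out skewed, redesign the primers or reduce the cycles. A sweep containing only the colony allele means the others aren't growing.

In that case, replate material as fresh as possible on a second, less selective medium, incubate a day or two longer, and pick every colony form, including tiny ones. If they still won't grow, allele-specific qPCR or shotgun sequencing gives an independent estimate. Meanwhile, report your allele as the only one detected among 30 colonies, which doesn't establish dominance even on the plate. Use direct reads for approximate abundance and the sweep for what is culturable.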